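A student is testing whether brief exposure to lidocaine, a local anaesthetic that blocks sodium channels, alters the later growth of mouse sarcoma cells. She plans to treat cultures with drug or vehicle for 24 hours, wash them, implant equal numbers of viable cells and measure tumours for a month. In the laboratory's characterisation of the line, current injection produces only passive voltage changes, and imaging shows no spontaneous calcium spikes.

**Question 1. When can treating cells and washing them before implantation give a misleading answer?**

It can mislead when the cells are excitable and the pretreatment stands in for lasting silence. Such cells may compensate while blocked and become hyperactive afterwards, so the supposedly inhibited group is actually stimulated. Asking whether their growth requires firing calls for inhibition that continues inside the animal.

**Question 2. Does that concern apply to this sarcoma?**

It does not. The cells respond passively to injected current and show no spontaneous spikes, which marks them as non-excitable. Lidocaine has no firing to suppress in them, and no rebound in firing is expected when it is removed.

**Question 3. How should she proceed and interpret the outcome?**

She should carry out her plan, assigning mice at random, measuring tumours blind to treatment and comparing growth curves with the mouse as the unit. She has no need to engineer an inhibitory channel into the cells. A difference in either direction can be reported as an effect of prior lidocaine exposure, which is what she set out to test.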